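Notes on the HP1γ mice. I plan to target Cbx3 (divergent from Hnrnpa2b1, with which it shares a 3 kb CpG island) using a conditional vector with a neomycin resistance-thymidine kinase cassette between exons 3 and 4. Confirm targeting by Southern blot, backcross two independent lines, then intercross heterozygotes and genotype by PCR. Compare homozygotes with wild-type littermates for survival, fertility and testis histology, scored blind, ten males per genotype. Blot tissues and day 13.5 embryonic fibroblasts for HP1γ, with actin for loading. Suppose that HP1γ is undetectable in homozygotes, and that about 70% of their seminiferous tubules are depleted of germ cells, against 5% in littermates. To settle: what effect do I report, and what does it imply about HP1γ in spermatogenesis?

Let's start with what gene targeting assumes: that we can alter one gene without touching another, and that the marker is harmless in the tissue we study. Both deserve a look for this locus and for testis.

Cbx3 shares its CpG island with Hnrnpa2b1, an RNA-processing gene whose loss could plausibly harm germ cells. Two independent lines would share any such effect, and backcrossing would not remove it. But we are inserting downstream of exon 3, leaving the shared promoter and the neighbour's transcription unit intact. An intronic cassette can readily abolish HP1γ by disrupting splicing or ending the transcript early, and neither mechanism reaches a gene transcribed the other way. To explain 70% depleted tubules, we would need substantial silencing at a distance across a robust, methylation-resistant island. That is possible, but much less likely than an effect of the protein we know is missing.

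Then we have thymidine kinase, chosen for selection in cultured cells. The herpes simplex version can be expressed from a cryptic promoter in spermatids and impair male fertility. However, that typically gives defective spermatids and sperm, rather than widespread emptying of tubules, and it acts dominantly. Our homozygotes require fertile heterozygous fathers, which argues against strong toxicity. Heterozygous testis sections and an hnRNP A2/B1 blot of our fibroblasts would check both concerns cheaply.

So we report germ-cell depletion in about 70% of tubules against 5%, a rise of 65 percentage points, or roughly fourteenfold, in mice with no detectable HP1γ. The supported reading is that HP1γ is needed for normal spermatogenesis and for establishing or maintaining the germ-cell population. We describe the allele as a cassette-containing severe hypomorph or functional null. Because it affects the whole animal throughout development, we cannot yet say at which stage HP1γ acts, or whether the requirement lies in germ cells or their supporting cells.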